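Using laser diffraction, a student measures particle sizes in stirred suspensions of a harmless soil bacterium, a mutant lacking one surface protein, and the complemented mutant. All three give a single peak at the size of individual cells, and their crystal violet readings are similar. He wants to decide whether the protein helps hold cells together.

**Do matching sizes exclude cohesion?**

No. Some attachments need tight contact, which stirred suspensions and biofilm wells may never provide.

**What should he do next?**

He should centrifuge equal cell numbers in equal volumes, leave pellets intact under their supernatants, and roll all tubes gently at one speed. He should follow upper-liquid turbidity for two hours in three independent experiments. Settings are provisional, so he should confirm that the parent disperses gradually.

**Which outcome would implicate the protein?**

Faster release from mutant pellets, reversed by complementation, would suggest that it helps packed cells cohere.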